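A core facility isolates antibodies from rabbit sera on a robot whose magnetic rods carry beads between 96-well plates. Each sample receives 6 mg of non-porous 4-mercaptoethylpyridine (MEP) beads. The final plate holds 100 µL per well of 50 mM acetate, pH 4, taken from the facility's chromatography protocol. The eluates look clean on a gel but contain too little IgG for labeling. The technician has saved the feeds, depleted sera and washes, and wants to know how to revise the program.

**1. The usual response is to make the same dilute eluent more acidic, yet this can leave the yield just as poor. Why?**

Acid releases protein from MEP through charge repulsion, but in a dense batch suspension, acetate strength and bead concentration can matter more than going below pH 4. Even at 20 mg/mL, 50 mM acetate may free less than a fifth of the bound antibody, and these wells hold 60 mg/mL. Stronger acetate buffers better, and the salt may also weaken binding. How much each effect contributes is unknown.

**2. What should the revised program do?**

It should bind and wash in 50 mM Tris-HCl, pH 8, without added salt. Omit water rinses, which may strip antibody. The key change is to mix the beads for ten minutes in 300 µL of 0.5 M acetate, giving 20 mg/mL. Prepare this from roughly 0.08 M sodium acetate and 0.42 M acetic acid, adjusted to pH 4, and confirm that the beads disperse fully.

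The volume follows from the approximation f = 1/(1 + Kc), where f is the fraction released and c is bead concentration. With a starting K of 0.017 mL/mg for this buffer, 100 µL releases about half and 300 µL about three quarters. If dilution is acceptable, a second elution plate should bring the total near nine tenths.

**3. How should the technician verify the settings?**

These estimates have a narrow basis, and laboratories report mixed outcomes. She should test 0.05–1 M acetate at her actual bead concentration and loading, fitting K for each buffer. Using an IgG-specific assay, she calculates release as eluted IgG divided by (feed minus unbound minus wash IgG). Total protein would flatter the stronger buffers, so she also checks albumin by SDS-PAGE. She then adopts the weakest buffer that meets her target, since 1 M may add no purification and its eluates can precipitate after freezing and thawing.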